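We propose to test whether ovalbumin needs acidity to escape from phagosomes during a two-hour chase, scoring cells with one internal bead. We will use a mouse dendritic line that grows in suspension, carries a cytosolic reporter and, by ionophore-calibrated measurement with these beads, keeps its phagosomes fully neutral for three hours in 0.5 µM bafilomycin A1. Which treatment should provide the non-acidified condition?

Unequal uptake is the usual objection, but scoring single-bead cells answers it.

Any inhibitor chosen here must represent complete absence, and an incomplete block can make its target seem unimportant. LDN-193189 poses that risk in signalling studies, where it only partly suppresses one branch of the TGF-β response. Bafilomycin can likewise spare escape that ammonium chloride stops, probably by leaving mild acidity. Because laboratories differ on this, going beyond "strong acidification is not required" ordinarily calls for a local pH check and a second neutraliser.

That error requires some acidification to remain, however, and your calibration excludes it for these cells and beads over the whole chase. Use 0.5 µM bafilomycin throughout the two hours, against vehicle. If escape is unchanged, report acidification as dispensable within the assay's sensitivity.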